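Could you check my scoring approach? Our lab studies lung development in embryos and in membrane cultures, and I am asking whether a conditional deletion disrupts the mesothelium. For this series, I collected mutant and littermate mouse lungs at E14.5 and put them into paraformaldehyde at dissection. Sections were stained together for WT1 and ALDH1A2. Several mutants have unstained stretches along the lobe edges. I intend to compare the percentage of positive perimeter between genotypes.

Your approach is appropriate. These two markers become unreliable in embryonic lungs grown for about a week at an air-liquid interface, where even controls may lack a proper outline and gaps cannot be counted as defects. Your lungs were fixed at dissection, so that concern does not apply. Both markers normally outline the mesothelium at E14.5.

Code the slides and sample matching lobes at comparable levels, using the same imaging settings throughout. Set thresholds from littermate controls and background staining, and exclude torn or folded edges by a rule fixed beforehand.

For each marker, calculate coverage as 100 × positive surface length ÷ total assessable surface length. Combine several sections into one value per embryo, then compare genotypes with embryos as the replicates, taking litter into account.

If littermates show the usual rim and mutants reproducibly have less, report a mesothelial abnormality associated with the deletion. As with any marker, inspect the nuclear counterstain and adjacent histology to see whether the unstained stretches still have surface cells.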